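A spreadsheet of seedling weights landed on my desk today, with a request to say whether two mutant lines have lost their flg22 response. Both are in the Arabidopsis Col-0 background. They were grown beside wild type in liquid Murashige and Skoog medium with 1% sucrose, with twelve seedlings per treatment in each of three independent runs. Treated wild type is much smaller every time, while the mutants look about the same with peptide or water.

Does the medium give me any reason to doubt these weights? Sucrose can hide flg22 growth inhibition in poppy, and it deserves a test whenever the assay moves to an untried species, because an Arabidopsis control cannot speak for another plant. Here, though, the plants are all Arabidopsis, and the mutants' own background responds in the same medium. That concern does not apply. I will keep the protocol and analyse the data as usual.

1. I will match each weight to its genotype, treatment, plate, and run, and confirm which seedlings shared a well so that I count replicates properly.
2. I will plot the individual weights and inspect the water controls. A mutant that barely grows anyway would have little room to show inhibition.
3. For each genotype in each run, I will work out percent inhibition as 100 × (1 − mean treated weight / mean mock weight). Using each line's own mock keeps ordinary size differences out of the answer.
4. I will model log weight against genotype, treatment, and their interaction, accounting for run. The interaction asks whether the proportional response differs from wild type. A significant effect in wild type and a nonsignificant one in a mutant would not establish that on their own.
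5. I will report both mutant comparisons with confidence intervals, adjust for making two, and show the three runs separately so that their agreement is visible.

If the numbers bear out the appearance of the plants, I will write that these lines have reduced or undetectable flg22 growth inhibition. Should the group later want to know whether early signalling is also affected, a leaf-disc reactive oxygen assay would be a sensible next experiment. Today's question can be answered from the spreadsheet I have.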